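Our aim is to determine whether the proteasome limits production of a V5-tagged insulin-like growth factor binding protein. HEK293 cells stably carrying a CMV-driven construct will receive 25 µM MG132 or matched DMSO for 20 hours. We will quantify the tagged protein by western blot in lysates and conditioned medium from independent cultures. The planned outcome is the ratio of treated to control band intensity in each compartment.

Band ratios will be interpreted only alongside transgene mRNA. Despite the constitutive promoter, lengthy high-dose MG132 can reduce the transcript and lower cellular and secreted protein severalfold. Because evidence is limited and the direction varies, we will measure every condition by RT-qPCR, using DNase, controls without reverse transcriptase and stable reference genes, and report 2^(−ΔΔCt). If mRNA and protein both decrease, we will classify the blot as inconclusive. We will then measure turnover by a short chase at 1–10 µM for 2–8 hours, choosing conditions that accumulate polyubiquitin and preserve transcript and viability.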